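A rule drawn from typical examples makes its mistakes among the atypical ones. Drug hunters find protein pockets by counting the clusters of simulated probes that settle there. The cutoff for soluble proteins rejects many real pockets in membrane receptors, probably because the probes are spread among competing spots.

Immunologists, meanwhile, recognise Thetis cells in mouse lymph nodes by a protein called RORγt. One subset makes so little that about half its members can go uncounted in young animals. In both fields, the survivors look reassuringly like the textbook.

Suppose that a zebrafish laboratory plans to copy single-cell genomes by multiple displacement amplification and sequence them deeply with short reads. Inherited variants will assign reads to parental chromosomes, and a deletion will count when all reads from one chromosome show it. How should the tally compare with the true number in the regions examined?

Unanimity is this laboratory's cutoff, and its atypical positives are deletions with a read that software has misplaced or wrongly clipped, so that it appears normal. About 30% of real deletions fail this way in human cells. The fish tally will probably run low too, suggesting unduly stable genomes.

The laboratory should forgive one normal-looking read on the affected chromosome, but no deletion reads on its partner, and check that this recovers more known inherited deletions. False calls then need their own control. Artifacts dwindle as supporting reads increase, so fit that decline in each cell's candidate rate and choose the lowest support threshold giving under 10% estimated errors.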